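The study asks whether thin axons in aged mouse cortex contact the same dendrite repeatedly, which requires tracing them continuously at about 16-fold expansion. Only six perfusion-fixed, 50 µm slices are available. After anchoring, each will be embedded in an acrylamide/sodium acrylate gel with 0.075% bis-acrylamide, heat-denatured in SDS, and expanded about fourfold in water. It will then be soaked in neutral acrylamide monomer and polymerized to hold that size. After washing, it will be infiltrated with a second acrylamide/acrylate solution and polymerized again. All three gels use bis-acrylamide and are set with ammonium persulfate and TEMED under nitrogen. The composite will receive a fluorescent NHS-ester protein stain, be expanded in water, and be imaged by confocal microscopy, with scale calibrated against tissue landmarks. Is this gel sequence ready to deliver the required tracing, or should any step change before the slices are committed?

Tracing a thin axon depends on local continuity, since one tear or distorted patch can send me into its neighbour. Landmarks will give me the average scale, but they cannot reveal every such defect. The protein stain is a small concern, because dye added late escapes the polymerization radicals, and dense labelling suits this task.

Must the first gel be dissolved before the second expansion? With only 0.075% bis-acrylamide, its chains are long, and swelling in water stops at a balance of forces well before they are fully extended. A new charged network can stretch them further, so permanent crosslinks do not by themselves rule out 16-fold expansion. The first gel also holds the anchored proteins, and cleaving it without another means of retention could cost me signal.

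That further stretching works best if the networks are entangled but can slide past one another. Bis-acrylamide, however, has two double bonds, and some molecules react at only one end. The remaining ends stay attached to the gel, where washing cannot remove them. When I add fresh monomer and initiator, growing chains can incorporate these groups and bond the new network to the old. The same opportunity arises between the neutral gel and the final one, and nothing in this sequence deliberately prevents it.

Those bonds would act as extra crosslinks, probably distributed unevenly through the tissue. I would expect some regions to expand less and others to take up the strain. The composite could look intact and reach a plausible size while fine axons became ambiguous. Broken traces would undercount repeated contacts, and mistaken joins could invent them.

I am confident that residual double bonds will exist, but less sure how much damage they would cause. With only six slices, I would keep the recipes and add a monomer-free persulfate and TEMED treatment, followed by washing, after each of the first two gels to consume those groups. I would verify expansion and axon continuity on part of one slice before committing the rest.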